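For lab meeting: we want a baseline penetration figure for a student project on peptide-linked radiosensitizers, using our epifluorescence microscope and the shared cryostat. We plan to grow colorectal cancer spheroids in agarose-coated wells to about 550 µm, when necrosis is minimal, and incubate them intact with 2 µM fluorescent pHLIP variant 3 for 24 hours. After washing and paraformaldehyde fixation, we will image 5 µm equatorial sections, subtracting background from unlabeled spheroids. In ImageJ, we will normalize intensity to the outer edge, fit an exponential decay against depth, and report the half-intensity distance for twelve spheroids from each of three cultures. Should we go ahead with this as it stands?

We want the fall in brightness from rim to centre to tell us how far the peptide travels, so let's check what else changes along that line. Optical attenuation would matter in an intact spheroid, but 5 µm sections remove it. Unlabeled spheroids take care of autofluorescence, minimal necrosis limits trapping in dead tissue, and equatorial cuts give us true radial depth. Three cultures are reasonable for a baseline.

That leaves the chemistry. A 550 µm spheroid can be viable throughout and still have an acidic interior, because metabolic acid accumulates while the surface stays close to the pH of the medium. pHLIP inserts into membranes when it is protonated, and our wash preferentially removes peptide that has not inserted. We therefore image the amount that arrived multiplied by the fraction retained, and that fraction should rise with depth. Our reference, the outer edge, is where retention should be weakest.

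Could delivery fall steeply enough to swamp this? If we guess an effective diffusion coefficient of 1–10 µm²/s, the characteristic time to cover a 275 µm radius is about one to ten hours. Membrane binding could slow that considerably, but after 24 hours we cannot assume that transport dominates. We could easily see a flat profile, a buried peak or a bright core, with no half-intensity distance at all. Even a tidy decay would be stretched by the pH gradient, and more spheroids would only make that biased number more precise.

As it stands, we risk reporting acidity as penetration, so we should change the measurement. We'll first run a small time course alongside a pH-insensitive peptide of similar size carrying the same dye and fixable in place, and report full radial profiles without edge normalization or a forced exponential. The comparator will give us an approximate transport baseline, while the 24-hour pHLIP profile should be described as retained peptide distribution.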